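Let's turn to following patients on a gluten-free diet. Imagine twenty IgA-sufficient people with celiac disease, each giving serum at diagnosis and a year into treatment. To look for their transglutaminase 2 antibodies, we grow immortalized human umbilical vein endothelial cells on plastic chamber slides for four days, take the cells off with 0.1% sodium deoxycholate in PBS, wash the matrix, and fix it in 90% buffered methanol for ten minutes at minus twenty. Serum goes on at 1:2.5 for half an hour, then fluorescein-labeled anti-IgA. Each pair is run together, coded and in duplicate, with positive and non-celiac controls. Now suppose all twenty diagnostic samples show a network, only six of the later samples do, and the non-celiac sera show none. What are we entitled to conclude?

Suppose we reported that antibodies had fallen in fourteen people, and we were wrong despite good controls. Working backwards, we would need their later wells to have gone dark for another reason. Could deoxycholate have stripped the antigen or torn the network? Extracellular transglutaminase 2 binds tightly to fibronectin, and assembled fibronectin fibrils resist deoxycholate. More directly, all twenty diagnostic sera stained a network after the same extraction and fixation. A control can't vouch for the matrix in a neighboring well, but damage would have to strike both duplicates of fourteen later samples while sparing every diagnostic partner. With coded pairs run together, that is implausible. Uniform partial loss would only raise our detection threshold.

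We can step back again and ask what the IgA bound. The matrix contains many proteins, and neither control identifies the target. To mislead us about the trend, another antibody would have to dominate the staining, be absent from non-celiac sera and fade on treatment while transglutaminase 2 antibodies stayed put. That is unlikely, because endothelial cells deposit this enzyme in their matrix, and IgA against it is characteristically gluten dependent. Matrix lacking the enzyme would formally establish the target, but we already have good grounds for the interpretation.

We can therefore conclude that celiac-associated matrix-binding IgA, very probably against transglutaminase 2, fell below detection at 1:2.5 in fourteen of twenty patients, or 70%, after a year. That is the expected serological response to a gluten-free diet. Six still have detectable antibody, although their levels may also have fallen considerably, which titration would show. Persistence at one year doesn't by itself establish dietary lapses, and a negative result doesn't establish strict adherence or a healed mucosa.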